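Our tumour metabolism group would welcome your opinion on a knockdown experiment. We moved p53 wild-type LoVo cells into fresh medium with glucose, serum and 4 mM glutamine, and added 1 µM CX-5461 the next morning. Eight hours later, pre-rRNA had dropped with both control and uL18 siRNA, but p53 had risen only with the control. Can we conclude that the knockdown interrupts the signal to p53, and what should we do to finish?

A flat p53 band says something about downstream signalling only when the drug has actually lowered pre-rRNA. That condition can fail during glutamine deprivation, when 1 µM may move neither readout and roughly 10 µM may be needed. Your cells had ample glutamine, and pre-rRNA dropped in both arms. Your reading is the appropriate one, and you can stay at 1 µM.

Finish this as you would any knockdown experiment. Confirm that uL18 is reduced, then repeat with a second, independent siRNA or restore expression with an siRNA-resistant construct. Keep the eight-hour treatment, and compare each drug sample with the vehicle sample carrying the same siRNA. Include an MDM2 inhibitor to show that the depleted cells can still accumulate p53. Blot for γH2AX as well, since CX-5461 can also cause DNA damage through topoisomerase II.

If those controls hold up, report that the p53 response under these conditions requires uL18, consistent with its role in inhibiting MDM2.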